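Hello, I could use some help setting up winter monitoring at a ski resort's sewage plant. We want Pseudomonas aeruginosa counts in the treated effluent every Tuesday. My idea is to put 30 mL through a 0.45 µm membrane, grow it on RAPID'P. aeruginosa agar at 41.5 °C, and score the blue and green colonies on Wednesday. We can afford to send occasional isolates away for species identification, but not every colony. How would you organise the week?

Restreak Wednesday's colonies on the same agar, and count only those that have regrown by Thursday. In treated effluent cultured your way, roughly one candidate in four will not regrow, and these are almost always other organisms.

On Tuesday, filter and incubate at 41.5 ± 1 °C for 21 ± 3 hours.

On Wednesday, pick everything blue, green, brown or tinged with brown. Blue and green alone catch under a tenth of the true colonies in effluent. Put no more than eight streaks on each fresh plate and repeat the incubation.

On Thursday, multiply the number of growing streaks by 100/30 for the count per 100 mL.

The scientist replies, "Can I trust whatever comes back up? What if some still turn out to be the wrong species?"

The expert answers, "Some will. You lose very few real ones, but false positives only fall from around a third to around a tenth. When a result cannot tolerate that, have the survivors identified and count the confirmed ones. For weekly monitoring, report the regrowth count, and spend your identification budget on any isolates you freeze."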